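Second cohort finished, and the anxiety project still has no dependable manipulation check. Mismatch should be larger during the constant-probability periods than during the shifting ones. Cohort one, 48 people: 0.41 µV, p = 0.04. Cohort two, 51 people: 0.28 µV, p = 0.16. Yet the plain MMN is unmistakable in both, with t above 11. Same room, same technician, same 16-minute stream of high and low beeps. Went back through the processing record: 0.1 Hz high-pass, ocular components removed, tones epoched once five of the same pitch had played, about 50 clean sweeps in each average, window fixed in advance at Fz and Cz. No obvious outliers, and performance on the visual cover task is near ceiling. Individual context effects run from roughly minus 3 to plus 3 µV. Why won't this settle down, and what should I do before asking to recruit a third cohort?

My best bet is that you have too few sweeps, because the five-repeat rule discards most of the recording. Fifty per average will show an MMN, but your context effect is a smaller difference between two difference waves, so it carries the noise of four averages, including drift left by the 0.1 Hz filter. With an illustrative single-trial SD of 5 µV, noise alone gives an SD of 1.4 µV across people. Your results imply about 1.35 to 1.4, so most of that individual spread could be measurement error.

The cohorts also agree with each other. Pooled, they give about 0.34 µV with a standard error of 0.14. At that size, 50 people give roughly 40% power, and you would need about 130 for 80%.

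Re-epoch both cohorts, counting any pitch change after at least two identical tones as a deviant, and use all standards from the third tone of each run onward. This should roughly double your deviants, but check the counts in your logs. The MMN may shrink a little, but precision should improve. Keep the filter for now, since a stronger one reduces drift but can distort components. Match preceding run lengths between contexts, since run length itself affects amplitude. Better still, fit a single-trial mixed model with tone type, context, their interaction, run length and time on task, including participant random slopes. Fix the plan first and report it as a reanalysis, alongside the five-repeat result.

The quickest check is to shuffle context labels within each person and tone type. If shuffled effects also span about 3 µV either way, noise explains the spread. Then compare effect sizes, standard errors and odd-even reliability under the old and new rules, judging on precision rather than p value. A similar effect with a tighter interval suggests the old rule lacked power.

If precision improves but the effect stays tiny, the manipulation may be weak. Listeners need time to learn that a period is stable, so check whether the difference emerges later in those periods, and whether context is confounded with block order. Failing that, pilot a longer, counterbalanced sequence with a stronger contrast. I would hold off recruiting until then, because anxiety correlations need reliable individual scores, which extra participants won't provide.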